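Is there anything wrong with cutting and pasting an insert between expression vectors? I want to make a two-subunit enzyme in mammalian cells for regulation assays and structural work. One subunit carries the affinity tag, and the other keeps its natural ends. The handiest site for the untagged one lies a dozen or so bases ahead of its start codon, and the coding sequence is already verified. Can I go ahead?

Leave those bases behind. Many leaders are harmless, and the evidence is limited, but a leftover may push initiation to an early internal methionine. The shortened subunit can become your main product and purify beautifully while lacking regulation. Amplify with a primer carrying just a clamp, cloning site, Kozak element and the native coding start, with residue 2 unchanged. If there is an early methionine, also make a version starting there. Your real subunit should give one band above it on a gel resolving 1–2 kDa. Check that before trusting a negative assay or calling the terminus flexible.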